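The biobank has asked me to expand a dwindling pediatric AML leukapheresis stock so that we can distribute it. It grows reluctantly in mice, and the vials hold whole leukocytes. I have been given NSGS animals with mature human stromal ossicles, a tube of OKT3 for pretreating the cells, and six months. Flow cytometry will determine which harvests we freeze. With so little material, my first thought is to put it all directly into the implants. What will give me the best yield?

Human cells recovered from these mice can be the patient's T cells. Brief OKT3 exposure may not restrain them inside ossicles or bone, so graft-versus-host disease could end my expansion before this reluctant leukemia grows. I'll inject intravenously instead, which controls them better and fills ossicles comparably without irradiation. Each mouse gets 0.4–1.0 million unwashed cells after 15–30 minutes with OKT3 at 1 µg per million. Reports are scant and conflicting between labs, so I'll verify this by tracking CD3 and myeloid markers monthly and again before banking anything.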